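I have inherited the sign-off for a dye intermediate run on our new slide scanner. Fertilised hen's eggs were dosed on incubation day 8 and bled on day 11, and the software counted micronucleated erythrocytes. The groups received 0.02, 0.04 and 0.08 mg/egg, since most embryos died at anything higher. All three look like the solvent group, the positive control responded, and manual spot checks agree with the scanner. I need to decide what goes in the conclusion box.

The counts look trustworthy, but the doses bother me. Deaths stopped this series far below 1 mg/egg, possibly before micronuclei could be induced. Scanning more cells cannot supply the missing dose.

I need a single application on day 9, when embryos may tolerate roughly two to ten times more. Spreading doses over days 8 to 10 has no demonstrated detection advantage.

The essential job is fresh range-finding, going past 0.8 mg/egg if the dye dissolves, to find the highest dose leaving at least 40% alive. Reusing 0.08 would waste the extra tolerance. Then I will run three or more doses up to that limit, with solvent and positive controls and up to 18 eggs at toxic doses. Bleeding stays on day 11, with 1,000 erythrocytes from each of six viable eggs per group.

I will average √x + √(x+1) for the counts, check the controls, and look for a dose-dependent or reproducible rise beyond our historical range. Support for day 9 is thin, so I will repeat anything borderline. For now, the box says "unresolved".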